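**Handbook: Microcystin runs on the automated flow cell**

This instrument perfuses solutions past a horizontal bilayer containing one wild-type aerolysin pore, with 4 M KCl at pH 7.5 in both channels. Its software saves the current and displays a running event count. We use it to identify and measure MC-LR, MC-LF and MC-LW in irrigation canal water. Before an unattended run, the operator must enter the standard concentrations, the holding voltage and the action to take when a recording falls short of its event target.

1. **Program cis concentrations of 50 nM for MC-LR and MC-LF, and 25 nM or less for MC-LW.** This setting matters most. The pore traps these peptides easily and releases them slowly. Stronger solutions can turn simple blockades into two-level ones that often remain stuck, wasting the run.

2. **Hold every recording at 160 mV.** At 100 mV, hydrophobic MC-LF and MC-LW stay inside too long to give adequate counts. A common voltage also keeps signatures comparable.

3. **Make a low count trigger a pause for inspection.** The counter cannot distinguish an empty pore from an occupied one, so automatic extra dosing could worsen the fault. If the current steps or stays down, perfuse a weaker solution and confirm the voltage. If each dip has one level and recovers, extend acquisition. Less than one event per second is acceptable.

4. **Acquire more than 500 events per standard, over at least three pores.** This captures variation between pores. Set the duration limit to 10 seconds so that long, valid events survive.

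5. **Build the reference table.** Compute 100 × (I₀ − I)/I₀ from open current I₀ and blocked current I. Fit the populations, normally at 40–60%, with Gaussians, and fit durations with exponentials. Depth is the main identifier because durations overlap.

6. **Pass canal water through a 0.2 µm filter and add solid KCl to 4 M.** Try it without preconcentration, since MC-LR can be detected at around 1 nM.

7. **Convert frequency to concentration.** Fit an exponential to the intervals between events, then use blanks and that congener's calibration under identical settings. Dilute and repeat anything above range, where counts become unreliable.

8. **Finish with one spike at a time.** Neighboring peaks may differ by just two percentage points, and the water itself can move them.

The overload boundaries are poorly mapped. When commissioning the cell, run serial dilutions and confirm that events stay single-level.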